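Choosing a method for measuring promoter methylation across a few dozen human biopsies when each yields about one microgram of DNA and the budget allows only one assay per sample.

I'd use the Illumina EPIC v2 array, assuming you want to survey promoters genome-wide. It covers about 930,000 CpGs, including sites in most promoters, and its precision and mature analysis tools suit a study with one attempt per sample.

Quantify by Qubit, submit 500 ng for bisulfite conversion, and keep the rest as insurance. Balance your groups across the eight-sample chips, process with sesame, and test with limma and DMRcate. Formalin-fixed biopsies need a quality check and the restoration step.

Another method is better in three situations:

1. If you already have a shortlist of up to a few dozen promoters, multiplexed bisulfite amplicon sequencing is cheaper and reads every CpG in each amplicon. Aim for products under 300 bp and 500 to 1,000 reads each.
2. If you need dense coverage across thousands of promoters, use EM-seq with hybrid capture, starting from about 200 ng and aiming for at least 30x.
3. If allele-specific methylation matters, use nanopore at 20 to 30x, although it costs more and needs most of your microgram as intact DNA. Depending on the caller, confidence filtering can leave some CpG island sites with too few calls even at good depth, so first check your promoters in existing data from the same pipeline.

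Whichever you choose, get an estimate of cell composition or tumor purity from histology and include it in the model, since differences in cell mixture between biopsies can easily outweigh the effect you're studying.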